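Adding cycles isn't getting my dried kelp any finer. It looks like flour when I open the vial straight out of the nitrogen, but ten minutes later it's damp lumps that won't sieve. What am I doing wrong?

Your grinding is fine, but you're opening the vial cold. Moisture condenses on the powder, and kelp's salts and polysaccharides quickly turn it sticky.

Go back to your original cycle count and let the vial reach room temperature closed, usually 30 to 60 minutes, following the maker's venting advice and pointing the ends away from you. Wipe it dry before opening, sieve promptly through a dry, lidded sieve, and store airtight with desiccant.

If it's already lumpy when opened warm, the kelp went in damp, so dry it further first. If it cakes only during sieving, room humidity is responsible, and smaller portions or a dry glove bag will help.

You can rescue the lumps by freeze-drying them, or drying at 40 °C if your analytes allow, then milling for one short cycle.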